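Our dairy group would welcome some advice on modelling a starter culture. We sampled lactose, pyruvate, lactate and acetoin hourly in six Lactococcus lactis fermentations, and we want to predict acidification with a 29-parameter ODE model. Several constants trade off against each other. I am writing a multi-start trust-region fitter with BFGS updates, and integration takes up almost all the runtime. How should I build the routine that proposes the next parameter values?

Build it around two directions, the gradient g and the Newton direction, found by solving Bp = −g with SVD least squares. Minimize gᵀs + ½sᵀBs over steps s in their span, keeping ‖s‖ within the radius.

Your BFGS matrix B is approximate, and an exact search over all 29 dimensions is probably more exposed to its mistakes. Even with free algebra, expect fewer successful starts per gradient evaluation that way.

This is not universal, so run both from matching starts. Compare how many land within two log-likelihood units of the best combined result, per gradient evaluation.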